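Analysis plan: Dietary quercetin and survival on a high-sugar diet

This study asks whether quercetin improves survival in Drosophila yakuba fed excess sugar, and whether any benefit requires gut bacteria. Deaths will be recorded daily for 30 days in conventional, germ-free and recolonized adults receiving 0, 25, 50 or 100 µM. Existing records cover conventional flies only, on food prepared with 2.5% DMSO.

DMSO will be reduced to 0.25% in all dosed and vehicle groups before data collection begins. The earlier level can kill germ-free flies that would tolerate it with their microbes, so quercetin could falsely appear to need bacteria to work. Solvent-free controls could detect that loss but could not restore the dose response. Conventional flies will therefore be rerun.

Stocks of 10, 20 and 40 mM will be checked for complete dissolution, filter sterilized and added at 250 µL per 100 mL of food. Because support for 0.25% comes from just one fly strain, a 30-day germ-free pilot will compare vehicle with solvent-free high-sugar food.

The main experiment will carry both controls in every microbial condition, since recolonization does not ensure tolerance. Their survival curves will be examined first, separately by sex. Poorer survival on vehicle in any condition will trigger a repeat with less solvent.

Once the controls agree, hazard ratios will be estimated against each condition's own vehicle. A dose-by-condition interaction will test whether the benefit depends on bacteria.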